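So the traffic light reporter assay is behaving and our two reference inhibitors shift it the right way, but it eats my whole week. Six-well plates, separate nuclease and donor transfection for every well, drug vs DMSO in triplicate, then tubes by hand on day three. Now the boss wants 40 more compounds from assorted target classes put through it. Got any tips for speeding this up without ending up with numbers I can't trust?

Transfect in bulk, then split. Deliver nuclease and donor together to one large batch, and about six hours later seed 96-well plates preloaded with compounds, at roughly 8,000 cells per well. Read on a plate sampler, or use 24-well plates if you can't collect a few hundred HR events per control well.

Screen two doses on two separate days. Put six scattered DMSO wells, both reference inhibitors and a no-nuclease control on every plate, and fill the edges with PBS. Give each compound a no-nuclease well at its higher dose too, since a drug can occasionally raise background and hide real inhibition. Run one control plate first to check that your window survives.

Gate on nuclease and donor markers if you have them, and flag wells with low counts, since toxicity and arrest mimic HR inhibition. Save your six-well triplicates for confirming hits, adding a cell cycle profile and a compound fluorescence check. Retest anything that turns the reporter on without nuclease using pre-cut, non-replicating reporter plasmids.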